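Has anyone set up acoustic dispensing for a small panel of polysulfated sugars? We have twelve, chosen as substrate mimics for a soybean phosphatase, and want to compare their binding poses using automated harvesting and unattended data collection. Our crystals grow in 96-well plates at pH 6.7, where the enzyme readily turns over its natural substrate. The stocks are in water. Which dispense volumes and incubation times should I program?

Most people would shoot stock into the growth drops and vary dose and time. That leaves every well near pH 6.7, and you could collect a whole plate of empty sites. Highly charged mimics may lose something like 99% of their potency over two to three pH units, and substrate turnover will not warn you.

Use the dispenser for an inhibition plate first. Keep substrate constant and obtain each compound's IC50 from pH 6.7 to far beyond the activity optimum. How widely this behavior applies is uncertain, so let those readings choose. Anything already potent at 6.7 can go straight in.

For the rest, replace the liquid around the crystals with fresh precipitant solution at the pH of greatest inhibition that the lattice withstands. Include roughly half-molar buffer, since leftover liquor and the stocks can drag the pH away. Bring each compound close to saturation and begin with about twenty minutes. Program the cryoprotectant addition so that pH, buffer strength and ligand concentration stay unchanged. Compare poses only where omit density accounts for the whole sugar.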